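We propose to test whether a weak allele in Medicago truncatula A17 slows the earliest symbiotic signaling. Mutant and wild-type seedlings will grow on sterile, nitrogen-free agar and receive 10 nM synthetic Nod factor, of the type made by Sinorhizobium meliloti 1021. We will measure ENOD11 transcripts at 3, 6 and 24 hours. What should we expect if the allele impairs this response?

Timing a weak mutant against one standard stimulus raises the question of what the standard itself contributes. Familiar stocks can carry unlisted traits, as when old vector DNA in Bacillus WB800 mimics successful transformation in a PCR test. In nodulation, live 1021 is a suboptimal partner that can magnify a weak allele's early delay.

That requires a bacterium interacting with the root, however, and these plates contain none. Both genotypes receive the same dose of a defined molecule, so no strain's performance enters the comparison.

Expect later or weaker ENOD11 induction if the response is impaired at this dose. Run the assay as proposed, with the ordinary solvent controls, and compare genotypes at each time.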